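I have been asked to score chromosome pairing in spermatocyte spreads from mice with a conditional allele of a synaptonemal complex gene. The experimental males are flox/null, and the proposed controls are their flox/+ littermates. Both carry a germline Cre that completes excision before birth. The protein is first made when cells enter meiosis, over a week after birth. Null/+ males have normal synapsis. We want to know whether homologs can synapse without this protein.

My controls are heterozygous and have an active effector, so I should think about what they lose. Such animals can mislead when a protease or degrader destroys one allele's product after it has been built into a structure. With cohesin, that can give about half the full phenotype even though one gene copy normally suffices. Reports vary between labs, so in that kind of experiment I would check heterozygotes with and without induction.

Here, though, Cre removes DNA, and it finishes before any of this protein is made. A flox/+ spermatocyte enters meiosis as an ordinary null heterozygote. It builds its complex from wild-type subunits, and nothing destroys them afterward. The normal synapsis of null/+ males therefore applies directly.

I will use the Cre-positive flox/+ littermates as proposed, which also matches the groups for Cre exposure. I will confirm genotypes and excision, stain the chromosome axes and central region, and score coded slides. Then I will compare the fraction of fully synapsed nuclei, treating each mouse as one replicate.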